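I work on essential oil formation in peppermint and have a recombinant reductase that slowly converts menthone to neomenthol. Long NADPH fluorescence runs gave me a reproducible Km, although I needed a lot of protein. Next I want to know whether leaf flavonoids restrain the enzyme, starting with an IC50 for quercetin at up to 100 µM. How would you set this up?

Measure the neomenthol by GC-MS. Quercetin dims NADPH fluorescence, and your inhibited reactions may fade more slowly than enzyme-free blanks, however good the Km was. The resulting negative rates survive any recalibration of NADPH, whereas product has essentially no background.

Stop all doses at one time within the linear phase, add an internal standard, extract, and quantify against authentic neomenthol. Fit percentage of solvent-control activity against dose. This advice is extrapolated from a steroid reductase, so check it by recording fluorescence from the same incubations.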